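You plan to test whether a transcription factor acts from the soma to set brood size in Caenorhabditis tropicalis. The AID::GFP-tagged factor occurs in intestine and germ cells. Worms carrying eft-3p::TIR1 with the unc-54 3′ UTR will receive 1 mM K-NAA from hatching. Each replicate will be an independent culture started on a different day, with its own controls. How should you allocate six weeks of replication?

Pseudoreplication is the familiar concern, but independent cultures remove it. The weakness is that a single unverified tool defines which cells are affected. If it includes others, their effects are misattributed in every replicate. Similarly, a "neuronal" stain on cultured retina also marks some migrating glia, so measuring more samples only makes the overstated regrowth more precise.

Here the additional cells would be germ cells, and smaller broods would seem to prove somatic control.

In C. elegans, eft-3p::TIR1 can strongly deplete germline targets, probably because TIR1 is weakly expressed there. Findings are not uniform across laboratories, and this species needs its own check. Spend the first week measuring germ-cell GFP after the full treatment, relative to tagged animals without TIR1. Divide later replicates among eft-3p, germline-only and intestine-only depletion, verifying each driver and running them side by side. Infer somatic action only from reduced broods in animals whose germline factor is preserved.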